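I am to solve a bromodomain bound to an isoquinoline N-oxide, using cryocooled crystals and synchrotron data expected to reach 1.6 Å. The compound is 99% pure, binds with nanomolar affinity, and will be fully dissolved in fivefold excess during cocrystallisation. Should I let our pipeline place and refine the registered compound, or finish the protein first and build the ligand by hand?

Poor occupancy is the usual worry, but tight binding and excess dissolved ligand should take care of that.

What bothers me is that a reactive molecule passes through a harsh step after its identity was last checked. Such steps can create new forms that inherit the old label. Proteins made in blood cell lysate do this: they collect phosphates from the lysate's enzymes, so a subsequent degradation assay tests something other than the intended protein.

My equivalent of the lysate is the beam. In quinoline N-oxides, oxygen can shift from nitrogen to carbon, apparently during collection. Mine is a different ring, so this is only a suspicion. Still, the pipeline would hold the registered bonds fixed, and I could get a neat N-oxide model where the crystal contains a lactam with different hydrogen bonds.

I'll build by hand, because 99% purity describes only what enters the drop. First I'll calculate a difference map with no ligand or waters in the pocket. Then I'll orient the fused rings, test the flipped pose, and find which atom carries oxygen. If it could be carbon, each candidate gets its own restraints and identical refinement, judged by local peaks, oxygen B-factors and hydrogen-bond partners. If the map can't decide, I'll keep the supplied compound and say so. Otherwise I'll deposit what I see, and record what was added alongside it.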